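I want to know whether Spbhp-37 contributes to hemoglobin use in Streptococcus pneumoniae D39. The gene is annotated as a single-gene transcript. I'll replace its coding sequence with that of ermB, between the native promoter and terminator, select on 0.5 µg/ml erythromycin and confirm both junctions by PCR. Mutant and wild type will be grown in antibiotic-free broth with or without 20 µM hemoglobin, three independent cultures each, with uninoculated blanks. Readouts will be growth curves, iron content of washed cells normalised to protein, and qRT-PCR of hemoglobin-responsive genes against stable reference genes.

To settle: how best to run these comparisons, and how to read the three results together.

Your replacement could in principle alter downstream expression, but that would require shared transcription or appreciable readthrough. With a single-gene transcript, no added promoter and the native terminator retained, a change large enough to create a hemoglobin-specific phenotype is unlikely. Growing without erythromycin also avoids drug effects on the comparison.

The broth matters because plentiful iron could mask a need for hemoglobin. Your wild type will show whether this applies: if hemoglobin clearly improves its growth, you have a response to lose. If it doesn't, use iron-depleted broth with the other metals restored before interpreting a negative result.

For the iron assay, 20 µM hemoglobin supplies far more iron than the cells contain, so even slight carryover or surface binding can contribute. Wash thoroughly, change tubes, and process both cell-free hemoglobin blanks and cells exposed briefly on ice. Report the result as cell-associated iron unless it clearly exceeds those backgrounds.

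The design suits your question. Start all four conditions from washed exponential precultures at equal density, subtract matched blanks, and compare growth rate and peak yield before autolysis. Harvest for iron and RNA at matched mid-exponential density. For each readout, test the genotype by hemoglobin interaction, meaning whether hemoglobin changes the mutant less than it changes the wild type, using ΔCt values for expression.

Similar growth without hemoglobin, together with a smaller growth benefit, a smaller iron gain and a blunted transcriptional response with it, would support a contribution of Spbhp-37 to hemoglobin use. Restoring the gene should reverse that pattern. Lower iron alone could reflect reduced binding, while expression changes alone are weak evidence. An equal defect in both media suggests a general fitness role. No difference, despite a clear wild-type response, means the gene is dispensable under these conditions, possibly because other uptake routes compensate.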